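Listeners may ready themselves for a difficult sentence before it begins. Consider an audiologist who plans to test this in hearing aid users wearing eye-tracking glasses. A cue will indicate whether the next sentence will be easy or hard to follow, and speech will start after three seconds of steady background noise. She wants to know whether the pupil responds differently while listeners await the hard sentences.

Measure how steeply the pupil dilates around sentence onset, in addition to its size beforehand. Average each listener's trials by cued difficulty, fit a straight line from −700 to +300 ms, and compare the slopes within listeners.

The reason comes from rewarded Stroop tasks with a predictable wait of about two seconds. There, higher stakes for good performance steepen dilation, but size before the target, relative to a pre-cue baseline, fails to show the effect. Size just after onset does show it against a pre-target baseline, so the choice of window and reference may be what helps. For listening, this is grounds to look at both measures, as the advantage may not carry over.

Keep cue brightness and the waiting noise the same across conditions. Because easy and hard sentences may differ acoustically, repeat the fit ending at 0 ms. A difference that remains precedes the speech, whereas one requiring later samples should count as preparation only if the sentence openings are matched.

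The audiologist should specify both slope and pre-sentence size in advance and report them side by side.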